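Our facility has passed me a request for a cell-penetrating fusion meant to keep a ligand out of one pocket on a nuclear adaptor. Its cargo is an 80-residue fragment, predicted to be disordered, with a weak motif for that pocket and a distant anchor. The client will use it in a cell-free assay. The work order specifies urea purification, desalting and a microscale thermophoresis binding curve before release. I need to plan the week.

That release curve would mostly test the anchor. The client needs the weak motif seated too, which may depend on local structure that desalting cannot restore. Overall affinity might slip only a fewfold while pocket blocking falls by an order of magnitude or more. I can't count on refolding inside cells for a cell-free assay, either.

I'll therefore change the order to cold lysozyme lysis and native purification, with no urea, guanidine or heat at any stage. Controls lacking the weak motif or a working anchor will get the same handling.

Thermophoresis can still supply overall affinity, but I'll add a second experiment using a labeled pocket-specific ligand. I'll determine its affinity for this adaptor batch, displace it with the fusion and fit a competitive equilibrium model. I want a competition constant close to the fusion's overall dissociation constant.

Only one protein pair underlies this concern, so our cargo may prove tolerant. If solubility forces me into urea, I'll release that material only after confirming its intact mass and matching its competition against a small native batch.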